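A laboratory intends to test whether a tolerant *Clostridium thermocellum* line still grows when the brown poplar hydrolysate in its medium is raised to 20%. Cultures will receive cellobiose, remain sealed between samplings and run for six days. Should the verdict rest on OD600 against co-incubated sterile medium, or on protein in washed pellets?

The first option measures the target together with pigmented surroundings. When both register in one channel, the instrument cannot say which is responsible. Chloroplasts, for instance, emit a green glow that can be mistaken for a fluorescent tag.

That background adds signal, whereas the liquor's colour can dwindle while the blank stays dark. Cell turbidity is then underestimated, and the line could be wrongly declared unable to grow.

Pellet protein is the better choice. Tolerant *C. thermocellum*, like the wild type, can lighten poplar hydrolysate enough to drive OD600 negative, so a flat trace may be modest growth cancelled out. Pellet equal volumes at inoculation and daily, wash away the coloured liquid, and assay protein. Call growth when the increase exceeds variation among replicates.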